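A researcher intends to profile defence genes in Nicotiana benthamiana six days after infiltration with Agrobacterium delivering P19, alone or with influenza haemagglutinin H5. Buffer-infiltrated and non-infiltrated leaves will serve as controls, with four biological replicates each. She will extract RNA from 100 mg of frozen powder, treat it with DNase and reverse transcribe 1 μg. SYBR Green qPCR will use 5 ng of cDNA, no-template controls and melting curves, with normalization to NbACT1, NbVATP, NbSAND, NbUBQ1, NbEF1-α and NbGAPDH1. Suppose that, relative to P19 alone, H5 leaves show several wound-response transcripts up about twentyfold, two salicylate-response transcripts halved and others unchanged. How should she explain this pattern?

Let's begin with what the comparison holds constant. Both groups receive infiltration, Agrobacterium and P19, so the injury and bacterial response are largely shared. With matched bacterial density, the difference should mainly reflect H5 production.

Could the reference genes be moving? Stressed leaves can certainly change individual housekeeping transcripts, but we are averaging six from several cellular functions. To manufacture the induction, their combined level would have to fall twentyfold, and every unchanged target would have to fall with them. A normalization error also multiplies all targets equally, so it cannot create the fortyfold separation between the wound and salicylate groups. A twofold drift could explain the halving alone, but the unchanged transcripts argue against that too. With equal RNA input, we can readily check the raw reference Cq values.

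We should also ask whether dying tissue simply loses salicylate transcripts. General RNA decay would affect references and other targets as well, so it fits this selective pattern poorly.

She should therefore read this as a real shift in defence signalling. H5 production, plausibly through secretory and membrane stress, strongly activates a wound-type, jasmonate or oxylipin response. The modest fall in two salicylate markers fits the familiar antagonism between these pathways, partly damping the response to Agrobacterium. Her buffer and non-infiltrated controls will show whether those markers remain above baseline. She can present the antagonism as the likely explanation, with hormone measurements and pathway perturbation needed to establish it.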